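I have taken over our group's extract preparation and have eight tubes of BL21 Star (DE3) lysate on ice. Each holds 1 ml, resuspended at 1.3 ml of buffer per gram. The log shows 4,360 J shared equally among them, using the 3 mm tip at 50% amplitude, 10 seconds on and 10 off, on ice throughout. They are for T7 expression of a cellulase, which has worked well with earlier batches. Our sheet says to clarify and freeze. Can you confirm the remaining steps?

Follow your sheet. The thing to check before freezing this strain is the sonication dose. At around 1,070 J/ml with your settings, extract loses activity, and it pays to add a run-off incubation of one hour at 37°C and another spin. Your 4,360 J was spread over 8 ml, giving 545 J/ml. That is essentially the optimum of 540, so there is no loss from excess energy to repair.

1. Mix DTT into each tube to reach 3 mM.
2. Clarify in a centrifuge chilled to 4°C, at 12,000 × g for 10 minutes.
3. Pool the supernatants on ice, leaving the pellets behind.
4. Dispense single-use aliquots and flash-freeze them now.
5. Check the batch by measuring soluble cellulase in three reactions after 20 hours at 30°C.

At this dose, directly frozen BL21 Star extract usually performs best, so you can finish without any extra treatment. Put the energy per milliliter on the batch record so that the next person can match it.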